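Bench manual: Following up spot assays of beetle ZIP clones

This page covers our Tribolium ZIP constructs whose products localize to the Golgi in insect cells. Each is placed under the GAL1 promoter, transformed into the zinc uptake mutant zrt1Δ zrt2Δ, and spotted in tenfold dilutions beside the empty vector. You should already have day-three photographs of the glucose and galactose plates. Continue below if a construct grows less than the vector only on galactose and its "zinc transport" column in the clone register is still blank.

1. Enter "unresolved" for now. It is natural to blame protein burden or a drained Golgi, since a zinc-poor cell ought to welcome cytosolic zinc. However, zinc released from the secretory pathway can apparently become excessive even in this host.

2. Spot both strains on plain galactose medium and on galactose with 20 µM TPEN. This is the most informative test, because withdrawing zinc from a zinc-poor strain should not ease protein burden. Use less TPEN if the vector strain suffers. Do not substitute EDTA, which mainly restricts external zinc, whereas TPEN enters cells.

3. Compare the gap between strains on the two plates, and score rescue only if the ZIP strain itself improves. A weakened control also closes the gap. True rescue supports cytosolic zinc excess.

4. If plates allow, test 3 mM ZnCl₂, as lower doses may miss sensitivity. Worse growth backs up TPEN rescue, but alone it could mean two separate stresses, and it need not indicate protein at the plasma membrane. Better growth suggests organelle depletion. If neither additive has an effect, keep "unresolved."

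5. Measure a ZRT1 promoter-luciferase reporter in induced ZIP and vector cultures. Cytosolic zinc turns this promoter down, so transport should reduce the light.

6. Measure alkaline phosphatase in induced cultures of both strains by p-nitrophenyl phosphate hydrolysis at 405 nm, using equal lysate protein. Activity indirectly tracks secretory zinc and should fall, although a fall does not show that depletion limits growth.

7. Register TPEN rescue alone as "consistent with zinc transport into the cytosol." Zinc sensitivity and decreases in both assays strengthen that entry.

8. Consider zinc add-back and a transport-dead mutant, because TPEN binds other metals and this pattern rests on one transporter and indirect readouts. Growth establishes neither where the protein sits in yeast nor what would harm a beetle. For plasma membrane ZIPs, use ordinary low-zinc complementation.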